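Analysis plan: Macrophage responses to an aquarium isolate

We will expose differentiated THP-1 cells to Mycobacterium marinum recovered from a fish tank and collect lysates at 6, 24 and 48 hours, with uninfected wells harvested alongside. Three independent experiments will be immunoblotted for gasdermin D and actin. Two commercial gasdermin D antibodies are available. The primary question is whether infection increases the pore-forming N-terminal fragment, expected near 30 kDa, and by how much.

The outcome band will be defined by co-migration with a positive control. In THP-1 cells, mycobacteria can generate a 30–32 kDa doublet in which only the upper member matches the pore-forming fragment. Both members can react with two different antibodies, so concordance between ours will not count as identification. Pooling equally intense bands would double the estimate.

Every 12% Bis-Tris gel will therefore carry lysate from differentiated THP-1 cells given 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. We will load 20 µg per lane, use long runs and keep exposures short. Because evidence for the doublet is narrow, we will verify alignment on each blot, resolving doubtful cases with a lane containing both control and sample.

Fold change will equal the matching band's ratio to actin in infected cells divided by that ratio in time-matched uninfected cells. Where uninfected signal is at background, we will report band/actin alone. Any neighboring band will be tabulated separately as unassigned. Conclusions will concern cleavage, since attributing death to gasdermin D requires separate knockout or inhibitor experiments.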